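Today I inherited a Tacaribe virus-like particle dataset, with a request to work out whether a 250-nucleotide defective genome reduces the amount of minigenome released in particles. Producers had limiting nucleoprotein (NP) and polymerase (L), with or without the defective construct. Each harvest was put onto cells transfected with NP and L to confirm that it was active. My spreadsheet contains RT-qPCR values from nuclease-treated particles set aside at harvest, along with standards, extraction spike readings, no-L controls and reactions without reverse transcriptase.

Do those supplemented cells matter to me? They would if I were using their reporter signal to judge whether interference carries over. Abundant NP and L in recipients can hide it, probably by relieving competition, and I would then want untransfected recipients as the main readout.

But my RNA came from particles set aside at harvest. It never entered the recipients, so nothing they expressed could alter it. The only cells that shaped these samples were the producers, where NP and L were limiting. I can do the ordinary analysis with the data I have.

1. I'll check that the standards give acceptable efficiency and that my samples fall within their range. I'll also confirm that the minigenome amplicon lies in a region missing from the defective genome, so that I count only the intended RNA.
2. I'll inspect the reactions without reverse transcriptase for leftover plasmid DNA. The no-L samples will show how much signal appears without replication.
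3. I'll convert the cycle values to copies, correct for recovery with the extraction spike, and express everything per milliliter of supernatant.
4. For each independent transfection, I'll divide minigenome copies with the defective genome by copies in the matched control without it. Technical replicates get averaged before this step.
5. I'll average the log ratios across transfections, calculate a confidence interval, and convert back to a fold change. I'll plot the individual ratios too.

A ratio convincingly below one will mean that less minigenome was released in protected form. A ratio near one with a tight interval will mean little or no reduction, and I can take that at face value.

In the write-up I'll note that a decrease could simply follow from reduced replication in producers, so it needn't imply a fault in packaging itself. The activity check can stay as it is, and this question needs no new transfer.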